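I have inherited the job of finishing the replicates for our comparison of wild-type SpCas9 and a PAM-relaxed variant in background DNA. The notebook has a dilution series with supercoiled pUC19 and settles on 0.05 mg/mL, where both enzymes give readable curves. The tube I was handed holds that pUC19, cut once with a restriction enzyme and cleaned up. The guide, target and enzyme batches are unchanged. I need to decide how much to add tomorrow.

The usual move is to keep the same mass concentration, and its flaw is that different competitors need not inhibit equally. If this were sheared genomic DNA, I would titrate afresh, because it can flatten a relaxed variant's curve and sharply lower the wild-type plateau. Its greater sequence diversity and abundant ragged ends are possible reasons, though the cause is unsettled.

My tube holds the same plasmid, however. The sequence is identical, and one cut adds just two defined ends per molecule. Linear and supercoiled forms of a plasmid should inhibit similarly, so I will keep 0.05 mg/mL and skip a new dilution series. The evidence on topology is limited, but laying my first curves over the notebook's will check it at no cost.

Tomorrow I will confirm the stock concentration, premix plasmid and target, and start with ribonucleoprotein. I will sample from seconds to two hours alongside the usual competitor-free controls. Then I will fit the fraction of total target cleaved with free amplitudes, using one or two exponentials as the data allow, and report rates and amplitudes for both enzymes.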